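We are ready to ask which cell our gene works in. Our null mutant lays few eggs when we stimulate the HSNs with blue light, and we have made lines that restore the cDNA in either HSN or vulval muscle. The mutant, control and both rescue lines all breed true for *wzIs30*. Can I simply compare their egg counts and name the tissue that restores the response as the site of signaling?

A quick comparison could mistake protection from developmental damage for restored signaling. Some *wzIs30* homozygotes form abnormal HSNs, and your null may be more prone to this than your control or rescue lines. The evidence is only qualitative, so check directly. For every line, mate *wzIs30*-homozygous males to otherwise identical hermaphrodites without it, and test heterozygous daughters identified by YFP. Inspect HSN cell bodies, processes and vulval synapses throughout, including both rescues. Assign a signaling site only if the deficit and its rescue persist with normal neurons.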